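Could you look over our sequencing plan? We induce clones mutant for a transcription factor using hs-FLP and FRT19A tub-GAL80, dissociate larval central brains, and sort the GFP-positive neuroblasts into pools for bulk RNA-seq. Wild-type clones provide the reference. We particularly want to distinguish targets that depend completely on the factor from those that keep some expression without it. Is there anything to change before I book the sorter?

Add a genotype gate. Some central brain neuroblasts heritably silence tub-GAL80 without recombining, so sorting on GFP alone admits heterozygous cells, making fully dependent targets appear partly independent.

Place a ubiquitous, GAL4-independent RFP distal to the FRT on the GAL80 arm. Confirm by imaging that its loss is detectable, then collect green cells lacking RFP for both genotypes, recording the proportion rejected. Beforehand, measure background by counting clones per lobe in siblings given no heat shock, zeros included. Missing GAL80 reads cannot establish purity, because silenced cells lack that transcript too.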